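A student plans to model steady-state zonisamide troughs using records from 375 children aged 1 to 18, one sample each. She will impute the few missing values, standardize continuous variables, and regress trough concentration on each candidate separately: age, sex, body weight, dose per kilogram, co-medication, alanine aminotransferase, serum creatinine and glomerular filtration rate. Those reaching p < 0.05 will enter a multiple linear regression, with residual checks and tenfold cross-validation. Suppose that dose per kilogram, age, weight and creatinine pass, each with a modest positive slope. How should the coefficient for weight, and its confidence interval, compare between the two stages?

Let's imagine that the residuals look clean, cross-validation is respectable, and the student wrongly concludes that weight has nothing to do with troughs. Working backwards, what could those checks have missed? Both assess the fitted predictions. Neither tells us whether the model can divide the credit among predictors that rise together.

Here we have children aged 1 to 18, so age and weight are largely two measures of growth, with a correlation of perhaps 0.85 to 0.9 as a rough estimate. Creatinine also rises with age and muscle mass. Alone, weight takes credit for that whole developmental trend, including the falling clearance per kilogram. In the joint model, we ask what extra weight does at the same age, creatinine and dose per kilogram, and little independent variation remains to answer that. Screening one variable at a time admits all three proxies, and standardizing leaves their correlations intact.

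How large is the effect? If the other predictors explain 75 to 85 percent of the variance in weight, its variance inflation factor is about 4 to 7, multiplying the standard error by roughly 2 to 2.6. Dose per kilogram pushes the other way by reducing residual noise, but it would need to remove around three quarters or more of the residual variance to compensate, which a modest association is unlikely to do. Having 375 children helps both stages equally, so it does not change this ratio.

We should therefore expect weight's coefficient to become unstable, most likely shrinking towards zero and possibly turning negative, with a confidence interval roughly twice as wide that may well include zero. That would not show that body size is irrelevant. She should inspect variance inflation factors and choose one growth measure in advance, or use age plus weight-for-age, with glomerular filtration rate representing renal function in place of raw creatinine.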